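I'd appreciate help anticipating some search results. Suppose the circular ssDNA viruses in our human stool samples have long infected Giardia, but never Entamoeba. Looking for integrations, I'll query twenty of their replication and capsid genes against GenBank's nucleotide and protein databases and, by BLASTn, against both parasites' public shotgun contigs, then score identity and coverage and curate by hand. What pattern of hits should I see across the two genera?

I picture one of these genomes replicating in a Giardia nucleus, where it is repeatedly nicked, copied and rejoined. Occasionally, repair stitches a piece into a chromosome. If inherited, that piece accumulates substitutions and deletions, so recent insertions remain visible to BLASTn while older ones are recognisable only as protein, if at all. A virion swallowed by Entamoeba would be digested, with little opportunity to reach the nucleus.

Could Entamoeba produce hits anyway? Rep proteins share conserved nuclease and helicase motifs across viral families, and Entamoeba carries Rep-like sequences of its own. A protein search may find these, but confusing the host assignment would require long, close matches, which shared motifs alone will not provide.

I also wonder about free viral DNA entering a parasite assembly. That is unlikely to recur across independent isolates, and chromosomal flanks would distinguish real insertions.

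I therefore expect the strong, extended matches, especially at nucleotide level, to fall in Giardia, provided integrations were retained. Rep should yield more than the faster-evolving capsid gene, some copies will be broken, and some queries will find nothing. Entamoeba should show no convincing nucleotide matches, with at most distant Rep protein similarities or short, low-complexity hits.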